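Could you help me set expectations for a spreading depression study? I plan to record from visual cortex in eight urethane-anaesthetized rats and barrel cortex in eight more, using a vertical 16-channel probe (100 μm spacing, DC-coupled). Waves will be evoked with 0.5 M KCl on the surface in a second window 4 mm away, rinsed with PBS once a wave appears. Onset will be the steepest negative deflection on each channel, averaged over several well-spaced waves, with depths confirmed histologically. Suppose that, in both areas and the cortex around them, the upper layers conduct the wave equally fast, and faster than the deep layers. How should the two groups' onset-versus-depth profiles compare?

Spreading depression regenerates as it travels, with each patch of depolarized tissue releasing the potassium and glutamate that trigger the next. Onset at each depth therefore reflects the shape of the front as it passes your probe. If the upper layers conduct fastest, the front tilts forward there, and deeper tissue follows through slower horizontal spread and downward recruitment.

Could surface KCl impose that order by itself? It gives the upper layers a head start beneath the application window, but your probe is 4 mm away, at least twice the cortical thickness. At roughly 3–4 mm per minute, the wave travels for a minute or so, allowing local conduction to shape the front. Potassium diffuses only a few hundred micrometres in that time, and you rinse it off. Both groups also receive the same stimulus at the same distance, so its placement should not create a difference between them.

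Align each wave to its earliest channel and use your histology to compare matching layers, since barrel cortex is somewhat thicker than visual cortex.

You should expect essentially the same profile in both groups: onset comes first in the upper layers and progressively later with depth, with the deepest invaded channels lagging by roughly seconds to tens of seconds. The exact lag depends on deep-layer conduction, but nothing in your assumptions predicts a different order or overall shape between the areas.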